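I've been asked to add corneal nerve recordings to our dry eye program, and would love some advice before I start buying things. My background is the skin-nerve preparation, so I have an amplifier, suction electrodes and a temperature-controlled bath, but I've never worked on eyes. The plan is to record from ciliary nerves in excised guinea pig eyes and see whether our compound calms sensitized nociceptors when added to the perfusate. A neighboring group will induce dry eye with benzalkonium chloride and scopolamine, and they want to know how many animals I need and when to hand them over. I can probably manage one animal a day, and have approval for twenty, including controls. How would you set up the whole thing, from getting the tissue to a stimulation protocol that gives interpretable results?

I'd use four animals to learn the preparation, then eight dry eye and eight controls, and treat this as a pilot for large effects. Book the second stage once recordings are reliable. Ask for staggered induction, delivering about four animals weekly at the same model day, with groups interleaved, tear and staining scores recorded, and both agents continued until about 24 hours earlier.

Set the handover at day 21 or a little later. With 0.2% benzalkonium plus scopolamine, corneas can be ulcerated and nearly numb around day 10, then hypersensitive by three weeks, so early tissue may give you injured, unresponsive endings. Timing may vary between labs, so have your neighbors confirm that edema and ulcers have largely resolved and that animals blink at longer Cochet-Bonnet filament lengths than controls. If not, review welfare and retest later.

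Your rig should mostly do. Add a small eye chamber, fine suction tips, a corneal thermocouple and a CO2 line, plus an inline heater and cooler. After euthanasia, enucleate with the conjunctiva and a long optic nerve stump, without pulling or touching the cornea. Pin by the conjunctiva and superfuse with carbogenated physiological saline at 34°C, around 3 mL/min. The ciliary nerves run beside the optic nerve, and you can split them until single units are distinguishable. Keep the second eye in cold oxygenated solution.

After 30 minutes of settling, map receptive fields with a fine brush and von Frey hairs. Target polymodal units, identified by mechanical sensitivity and a response to a gentle 30-second jet of nearly pure CO2. Record five minutes of ongoing activity, then three CO2 responses ten minutes apart. Apply compound for 20 to 30 minutes, repeat, and wash out. Leave heating to 45°C until last because it sensitizes, and likewise capsaicin because it desensitizes.

Give one eye compound and the other vehicle, blinded and alternating the order, so rundown can't pass for efficacy. Use one concentration, keep DMSO at or below 0.1%, and analyze by animal. Check that dry eye units really are sensitized at baseline, since a sensitive blink reflex doesn't guarantee it. Lidocaine at the end confirms drug access.

If sensitization is weak, inflammatory soup on control eyes gives you an acute alternative. If your target is on cold receptors, record terminal impulses from the corneal surface with a roughly 50 µm pipette instead.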